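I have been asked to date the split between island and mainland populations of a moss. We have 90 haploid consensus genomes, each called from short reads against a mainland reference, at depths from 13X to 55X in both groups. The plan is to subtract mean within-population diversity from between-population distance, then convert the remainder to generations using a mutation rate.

My date inherits any error in those distances, and thinly sequenced plants will be pulled toward the reference. I could demand calls in almost every plant, but that preferentially removes variable positions. The depth trend might fade while divergence shrank, making the split look too recent.

So I will graph reference distance against depth within each population and retain plants on the plateau. Each pair contributes every site both have called, whatever others lack. Those distances give π and Dxy, and then T = (Dxy − mean π)/(2μ). The remaining plants enter only depth-matched side comparisons.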